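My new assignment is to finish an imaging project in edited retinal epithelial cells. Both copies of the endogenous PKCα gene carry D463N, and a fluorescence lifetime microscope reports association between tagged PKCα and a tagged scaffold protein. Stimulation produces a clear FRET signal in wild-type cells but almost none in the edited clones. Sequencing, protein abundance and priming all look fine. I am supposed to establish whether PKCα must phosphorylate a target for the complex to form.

Every clone carries the same asparagine substitution, and the readout is binding, which can depend directly on conformation. Editing the native gene removes overexpression concerns but leaves any defect in the protein itself. D463N gets primed, yet its ATP affinity falls by more than three orders of magnitude. D463H, equally inactive, falls by about two and better preserves wild-type behavior. So far, the missing FRET could reflect either lost activity or changed shape.

Above all, I need D463H knock-in clones. I will image them with D463N and wild type at comparable protein levels, using knockout cells carrying only the tag as my empty control.

While the clones grow, I will purify and label the three full-length proteins for thermophoresis. Each goes in at 50–100 nM with 10 mM MgCl₂, against ATP or ADP serially diluted twofold from millimolar concentrations. Without saturation, I can only say that Kd exceeds some value. Neglecting ADP, the ATP-bound fraction is [ATP]/([ATP] + Kd), so a Kd above the cellular ATP concentration means that most molecules lack ATP. That could explain poor association, though it would not prove the mechanism.

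Next I will give each line 500 nM PMA and compare dephosphorylation, degradation and distribution between 1% Triton X-100 fractions at 0, 4 and 24 hours. Experience with these alleles is inconsistent across labs, so this check decides which one I trust here.

If D463H gives FRET, the complex can form without catalysis. A signal above wild type would make me suspect that this gain-of-function allele bypasses a normal step. If neither mutant associates, although one is regulated properly, a need for phosphorylation becomes more credible. I would then inhibit wild-type cells acutely, keeping in mind that a drug in the ATP pocket can itself shift conformation and FRET.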